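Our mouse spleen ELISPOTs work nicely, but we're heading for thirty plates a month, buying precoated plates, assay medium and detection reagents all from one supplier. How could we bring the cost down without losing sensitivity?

I'd coat your own plates, using the same antibody pair bought in bulk. Precoating usually carries a substantial premium, and keeping the clones, conjugate and substrate gives you the best chance of keeping your sensitivity. First ask for a standing-order quote on 360 plates a year in both formats, since a good discount could outweigh the saving once you count labor.

Use sterile PVDF ELISPOT plates. Prewet with 15 µL of 35% ethanol per well for no more than a minute, wash five times with sterile water, and coat overnight at 4°C with 100 µL of capture antibody at the recommended concentration, usually 5 to 15 µg/mL in PBS. Wash, then block with complete medium for at least 30 minutes. Don't let the membrane dry after wetting, and don't skimp on capture antibody, because too little gives faint, diffuse spots.

Next, try replacing the medium. For IFN-γ assays of up to 24 hours, the cheapest option is RPMI without serum, containing 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and antibiotics. It also avoids added proteins, which can raise background in immunized mice even in commercial serum-free media. Rinse off the block first, and check that your weakest responses hold up. If they don't, or for longer cultures, use RPMI containing 10% heat-inactivated FBS, glutamine, HEPES, antibiotics and 50 µM 2-mercaptoethanol. Screen two or three serum lots for background and reserve a year's supply of the best. Your current medium is worth keeping if neither matches it, and avoid FBS if your immunogens contain bovine proteins. Generic streptavidin conjugate and substrate come last, as they save less and need optimizing.

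Make one change at a time, comparing it with your current kit on the same splenocytes over three runs. Include unstimulated wells from every immunization group and a weak response, because strong responders can hide lost sensitivity. I'd accept net counts within about 20%, with no consistent downward shift, extra background or missed weak positives. Switch between studies, and if home coating falls short, keep precoated plates for the critical endpoints and use your own for screening.

Finally, look at the layout, since using fewer plates may be the easiest saving. One mitogen well per mouse is enough, peptides can be pooled unless you're mapping epitopes, and strip plates avoid waste on small runs.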